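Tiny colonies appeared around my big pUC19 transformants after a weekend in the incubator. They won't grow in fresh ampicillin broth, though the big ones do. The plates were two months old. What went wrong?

Those are almost certainly satellite colonies, and your transformation is fine. The big colonies release beta-lactamase, which destroys the nearby ampicillin and lets surviving untransformed cells grow. They have no plasmid, which is why they fail in fresh ampicillin broth.

The weekend in the incubator is the main cause and would do this even on fresh plates. Plate age probably helped, since ampicillin slowly degrades in the fridge.

Carry on with the big colonies. Restreak one on a fresh plate before making a glycerol stock, to leave any satellites behind.

For next time:

- Incubate for about 16 hours at 37°C, then refrigerate. On a Friday, leave the plates at room temperature or ask someone to move them on Saturday.
- Use 100 µg/mL ampicillin, added once the agar has cooled to about 55°C. Store plates at 4°C and use them within about a month.
- If satellites persist or long incubations are unavoidable, switch to 100 µg/mL carbenicillin, which works with the same resistance gene and gives fewer satellites.

To check the remaining plates, streak untransformed cells on one and on plain LB. They should grow overnight only on the plain LB. If they grow on both, discard the batch.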